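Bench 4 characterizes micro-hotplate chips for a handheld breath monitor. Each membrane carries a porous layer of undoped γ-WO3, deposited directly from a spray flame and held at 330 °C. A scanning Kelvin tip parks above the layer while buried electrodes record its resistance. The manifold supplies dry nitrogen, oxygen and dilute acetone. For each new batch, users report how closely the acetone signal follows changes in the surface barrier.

1. Run a SnO2 chip first. Its classical band bending lets you distinguish instrument faults from material behavior.
2. Step oxygen up and down over the WO3, plotting resistance R and work function φ separately. On this oxide, their relation can be non-monotonic even in dry gas, whatever the substrate or probe. Dipoles from molecularly adsorbed oxygen are a possible, unproven cause.
3. Accept oxygen as a band-bending reference only if both signals rise reversibly and ln R is linear in φ. Otherwise, archive the points unfitted, because a forced slope depends on which ones you include.
4. Dose acetone from sub-ppm levels to tens of ppm in dry air at fixed oxygen. This series can remain log-linear when the oxygen series fails.
5. Fit it alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. Its slope is then your better guide to transduction, and m near one is consistent with depletion control.
6. Without a validated reference, quote electron affinity changes only as a range over plausible slopes, because a proportional dipole contribution can hide within a straight line.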